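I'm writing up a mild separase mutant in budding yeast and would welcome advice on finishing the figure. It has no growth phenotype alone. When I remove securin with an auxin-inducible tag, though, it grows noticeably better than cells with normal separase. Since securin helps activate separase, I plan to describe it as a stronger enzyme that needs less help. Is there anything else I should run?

Run a dosage control, because your mutant may well be the weaker enzyme. Degrons can spare a tenth to a fifth of securin, and such cells can struggle because separase is too active.

Transform your degron strain that has normal separase with either a centromeric wild-type ESP1 plasmid or empty vector. Spot dilutions at an auxin dose allowing poor but visible growth. Should more ESP1 make things worse, describe your suppressor as less active. Should it help, your original interpretation remains possible. Should the rows match, leave the direction out of the figure for now.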